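Dear colleague,

A fly geneticist would naturally assume that sperm are being separated correctly if the males breed and the actin cones that do the separating advance normally. But the cones can advance without enclosing anything, and a share of good sperm bundles suffices for offspring. The failed bundles show up under the electron microscope.

Someone studying cohesin, a ring that closes around DNA, might similarly assume that DNA retained through cold salt washes is fully loaded. A halfway complex holds on just as well, however, and lets go in prolonged warm salt.

Each has accepted evidence that the machinery is engaged as proof that its work is finished. Now consider your schedule.

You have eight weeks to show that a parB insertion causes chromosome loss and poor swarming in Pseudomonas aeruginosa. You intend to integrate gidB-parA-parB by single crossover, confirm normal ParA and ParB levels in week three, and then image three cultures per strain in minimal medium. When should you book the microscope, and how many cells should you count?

Week three will give you the equivalent of advancing cones or retained DNA. It will show that the proteins are there, and leave open whether daughters receive chromosomes. Indeed, such an integrant can look wild type on a blot and remain defective in segregation and motility. You could use up your sessions and wrongly conclude that parB is innocent. The failure is unexplained and documented for only one allele, but restoring the native locus cures it, so you need an extra construction step as well as a direct assay.

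Build with sacB, and book the microscope for after you have selected the second crossover and verified the locus by PCR and sequencing. Allow for four strains: wild type, mutant, integrant and revertant. Match their growth phases, since mutant anucleate frequencies in minimal medium climb from about 4% to 7% in stationary phase. Score swarming separately, and count about 1,000 cells to detect the defect but at least 5,000 to support full rescue.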